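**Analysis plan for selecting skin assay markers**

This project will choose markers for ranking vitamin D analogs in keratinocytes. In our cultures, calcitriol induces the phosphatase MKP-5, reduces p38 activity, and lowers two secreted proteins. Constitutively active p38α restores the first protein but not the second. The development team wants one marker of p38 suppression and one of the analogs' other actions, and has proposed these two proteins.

Restoring one kinase isoform leaves its inhibited relatives inactive, so an unrescued protein may still report on the same family. Both proposed markers could therefore measure p38 suppression.

Before ranking analogs, we will identify the expressed isoforms that calcitriol inhibits, selectively knock down each, and assay both proteins. We will also knock down MKP-5 during treatment, recognizing that it acts on JNK too. If the second protein follows another isoform and its suppression weakens without MKP-5, we will provisionally classify it as a p38 marker. Insensitivity to verified family-wide inhibition would support the team's proposal.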